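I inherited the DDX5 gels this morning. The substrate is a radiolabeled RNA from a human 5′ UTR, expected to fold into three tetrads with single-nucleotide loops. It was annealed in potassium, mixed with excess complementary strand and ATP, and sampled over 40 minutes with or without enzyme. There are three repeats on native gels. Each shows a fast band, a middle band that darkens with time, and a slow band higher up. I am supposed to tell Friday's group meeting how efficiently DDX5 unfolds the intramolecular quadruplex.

My first impulse is to divide the middle band by the sum of the middle and fast bands. But what is the slow one? G-rich RNA in potassium can assemble into intermolecular quadruplexes, and strands released from those end up in the very same duplex. That ratio would climb even if the fast band never lost a molecule. With a fold this stable, the whole signal could be misattributed. Subtracting the enzyme-free lanes would not save me, because dismantling the intermolecular form can depend on the enzyme too.

So I need identities first. I expect intramolecular quadruplex (M) at the bottom, duplex (D) in the middle and intermolecular quadruplex (H) on top. I will check against folded RNA alone, a duplex marker and a lithium anneal, which should weaken H. If the top band appears without protein, it is not bound DDX5.

Next I will box every band in every lane, zero points and controls included. My denominator is T = M + D + H, plus any other RNA I find. I will plot m = M/T, d = D/T and h = H/T over time for both conditions.

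The number for Friday is U(t) = 1 − m(t)/m(0), with the equivalent for h beside it. Across the repeats, does m drop, and does it drop more with enzyme? If it holds steady, I will say that intramolecular unfolding was undetectable, then test our preparation on a weaker, two-tetrad substrate.

Whichever fractions decline get fitted to c + A·exp(−kt), and I will list each apparent k with its starting fraction. Matching the size and pace of each loss against the rise in d will show where the duplex came from.

I should not prejudge this, since the evidence that helicases spare the intramolecular form is slim. I will also mention that we miss refolding before capture and see only net changes if M and H interconvert.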